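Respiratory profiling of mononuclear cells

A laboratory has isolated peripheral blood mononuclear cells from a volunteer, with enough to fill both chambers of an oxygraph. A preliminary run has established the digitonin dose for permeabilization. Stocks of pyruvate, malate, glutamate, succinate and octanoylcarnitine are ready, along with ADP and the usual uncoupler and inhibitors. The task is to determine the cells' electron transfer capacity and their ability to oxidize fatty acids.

Give each measurement its own chamber. Adding every fuel seems a sure route to the maximum, but 0.5 mM octanoylcarnitine can depress uncoupled respiration in these cells. The evidence is limited to example traces, so check locally against a vehicle injection.

In the first chamber, supply pyruvate, malate, ADP, glutamate and succinate. Titrate uncoupler to peak flux and subtract the antimycin-resistant rate to obtain capacity.

Keep the second chamber coupled. Add ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. Fatty acid oxidation is the final flux minus the low-malate flux.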